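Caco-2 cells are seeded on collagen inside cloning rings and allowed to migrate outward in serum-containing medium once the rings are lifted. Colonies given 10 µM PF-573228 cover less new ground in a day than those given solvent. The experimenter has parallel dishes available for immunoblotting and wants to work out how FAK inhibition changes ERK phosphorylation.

Phospho-ERK reflects phosphate addition minus removal over time. FAK supplies only one input, and a drug may alter both processes, so neither direction nor duration follows from the pathway diagram.

Bands also scale with protein amount and vary with culture age. Therefore calculate R(t) = treated phospho/total ÷ time-matched solvent phospho/total for ERK and FAK-pY397, at one and 24 hours.

In Caco-2 cells, ERK's R can substantially exceed 1 at both times while FAK phosphorylation and migration decrease. Other systems give 1 or less, so test your own two-sided, judging inhibition by pY397.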